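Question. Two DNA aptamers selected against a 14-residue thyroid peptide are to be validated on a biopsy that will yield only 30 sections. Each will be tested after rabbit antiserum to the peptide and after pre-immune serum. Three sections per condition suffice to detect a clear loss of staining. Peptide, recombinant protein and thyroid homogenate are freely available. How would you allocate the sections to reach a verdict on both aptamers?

Model answer. Scarce material is being committed to a comparison in which "no change" has two explanations. A masking agent leaves a signal untouched both when the probe binds something else and when the mask is too small, and repetition only measures that ambiguity more precisely. These antibodies might occupy a single epitope of about seven residues, with an aptamer on the adjoining one. Spending everything on blocking could exhaust the biopsy and end in a confident but false rejection.

I would use twelve sections for the planned comparison and hold back eighteen, because resistance to antiserum cannot alone establish off-target staining. Any resistant aptamer would go into a bead assay, which costs no tissue. Antibodies on protein A receive 3 µM peptide or none, then 1 µM aptamer, with three washes after each. Peptide-dependent recovery by qPCR supports an uncovered epitope, with any blocked aptamer serving as a negative control.

The reserve then covers competition with recombinant protein, at 12.5 µM against 250 nM aptamer. Each resistant candidate needs three sections with protein and three without, and an unrelated aptamer needs the same six, making eighteen at most. I would accept a candidate that is enriched on beads, is selectively competed on sections, and pulls the target out of homogenate.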